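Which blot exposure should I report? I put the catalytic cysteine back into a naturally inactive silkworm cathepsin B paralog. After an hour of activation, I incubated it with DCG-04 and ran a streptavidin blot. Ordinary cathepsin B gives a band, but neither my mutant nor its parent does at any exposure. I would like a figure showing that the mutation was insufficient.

Probe labeling is the usual readout, but it can miss a revived paralog that binds the probe poorly or has already digested itself. Test cleavage before concluding anything.

Sample the first minutes of activation with immobilized pepsin, add 10 µM pepstatin A, remove the beads and immediately measure Z-Phe-Arg-AMC hydrolysis. Reproducible activity that increases with processing and dose indicates rescue, provided a pepsin-only mock and the matched parent, processed and still visible on a gel, remain at background. Neither labeling nor full E-64 inhibition is required. Precedent is sparse, so repeat with fresh protein.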